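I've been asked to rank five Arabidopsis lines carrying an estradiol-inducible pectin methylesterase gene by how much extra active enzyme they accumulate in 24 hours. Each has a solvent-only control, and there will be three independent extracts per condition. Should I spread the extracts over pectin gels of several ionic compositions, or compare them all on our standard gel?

The solvent might affect the seedlings, but each line's control covers that. What makes me pause is that I'm treating a plant and then assaying its enzyme somewhere else. If a treatment works by altering the medium around a protein, moving the protein erases the effect. That is probably why salt-treated seedlings give ordinary halos although their pectin loses methyl groups.

For that to trouble me, the difference I want would have to reside in the wall's ions. Here it resides in the number of enzyme molecules, because induction makes more protein, and that protein comes along into the extract. Changes in abundance are what the ordinary comparison is good for.

I'll use the standard gel, load 5 µg protein per well in equal volumes, incubate overnight at 37°C, stain, and rank the lines by halo gain over their controls.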